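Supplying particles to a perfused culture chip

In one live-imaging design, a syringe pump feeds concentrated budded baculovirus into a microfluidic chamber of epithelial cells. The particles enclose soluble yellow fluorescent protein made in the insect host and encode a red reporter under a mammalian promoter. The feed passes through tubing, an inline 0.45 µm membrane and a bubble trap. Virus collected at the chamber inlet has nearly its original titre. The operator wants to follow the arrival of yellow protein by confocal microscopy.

An inline membrane filters the concentrate just as a hand-held unit would. Such treatment can greatly weaken delivery of free protein, possibly by tearing the slack envelope, while genomes remain deliverable. The preserved titre therefore does not validate this circuit, and a low pumping rate cannot be assumed to protect the cargo.

Introduce the virus through a sterile port downstream of the membrane. Confine its filtration to the clarified, dilute harvest, and handle it aseptically from concentration onwards. Culture a portion of each batch and replace any that is contaminated.

Then test the remaining flow path. Split one stock, pump half through the apparatus and hold the other half back. Titre both, and add them to cells at the same non-saturating number of transducing units per cell. Measure yellow fluorescence in the cells after 4–8 hours and red after 24 hours. Reduced yellow with unchanged red points to cargo loss in the apparatus. The brightness of the outflow is no substitute, since it includes released protein. If the membrane is compulsory, include it in this comparison, because the size of the loss cannot be predicted.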